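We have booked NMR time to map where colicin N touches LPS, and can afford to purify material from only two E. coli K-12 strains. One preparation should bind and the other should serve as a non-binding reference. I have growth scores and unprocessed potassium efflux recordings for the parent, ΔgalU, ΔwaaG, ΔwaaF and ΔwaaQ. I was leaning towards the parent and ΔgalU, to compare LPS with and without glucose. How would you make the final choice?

I would purify from the parent and ΔwaaF, after checking your recordings. ΔgalU is a poor reference because it loses only a supplier of UDP-glucose and may still make some glucose-bearing LPS. Binding to that fraction could persuade you that glucose is irrelevant.

For each recording, set the moment of addition to zero, remove the untreated drift, and express the initial slope as a fraction of the parent's. Shortlist only strains indistinguishable from their untreated controls over three or more independent runs.

At around 100 molecules per cell, expect ΔgalU near the parent, ΔwaaQ in between, and the backbone transferase deletions ΔwaaG and ΔwaaF at zero. Do not shortlist by growth, which groups ΔgalU with ΔwaaG and misses the ΔwaaQ defect. ΔwaaF is safest because it resists in both assays, although ΔwaaG isolates the glucose step more closely.

Residual receptor in ΔgalU remains an inference, and flat efflux does not prove absent binding. Check a small preparation for composition and binding before scaling up, keeping well below 300 mM NaCl, which prevents binding.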